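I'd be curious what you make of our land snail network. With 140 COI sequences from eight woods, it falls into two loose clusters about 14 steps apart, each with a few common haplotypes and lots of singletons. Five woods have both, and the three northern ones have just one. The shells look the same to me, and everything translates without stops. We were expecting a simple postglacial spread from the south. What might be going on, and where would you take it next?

Most likely you have two lineages that diverged in separate refugia and later mixed, with only one reaching the north. That still fits a postglacial spread. Assuming about 650 bp, 14 steps is roughly 2%, which is modest for a land snail and probably predates the last glacial maximum. Common haplotypes surrounded by singletons suggest that each lineage then expanded.

The main alternative is old variation retained in one large southern population, possibly from an earlier expansion, with a lineage lost through founder effects on the way north. Cryptic species are less likely at that divergence, and nuclear copies are unlikely given intact reading frames and so much variation in both clusters.

I'd first map cluster frequencies and compare diversity within each cluster by wood. A frequency cline with different centres of diversity favours two refugia, while northern haplotypes that are a subset or close derivatives of southern ones support your expected route. Add GenBank sequences to see whether the clusters have separate ranges elsewhere. Avoid dating a single expansion from the pooled data or a mixed wood, because the gap between clusters adds a second mismatch peak, and tau can follow either one while the fit still passes.

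Then type about ten snails per cluster from each of two mixed woods with nuclear markers, ideally SNPs, or ITS2 as a cheaper, rougher screen. If nuclear genotypes ignore the COI split, they are one interbreeding population. If they follow it, compare genital anatomy, which often separates species with identical shells.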